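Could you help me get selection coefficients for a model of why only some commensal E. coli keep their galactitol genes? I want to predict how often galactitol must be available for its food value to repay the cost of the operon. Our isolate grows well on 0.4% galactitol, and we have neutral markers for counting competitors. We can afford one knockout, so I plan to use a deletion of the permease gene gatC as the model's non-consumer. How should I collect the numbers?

Your prediction depends most on whether that strain really is a non-consumer. If another phosphotransferase system admits galactitol, you will underestimate the benefit and overestimate how often the sugar must appear. I cannot say that this happens in your isolate, but I would spend the knockout on gatD, encoding galactitol-1-phosphate dehydrogenase, after searching the genome for substitutes.

First, make the deletion in frame and verify normal glucose growth and complementation. Watch washed cells on galactitol alone for 72 hours against parent and no-carbon controls.

Next, measure sensitivity, because accumulated galactitol phosphate could bias your model the other way. For each strain, divide the growth-curve area in galactitol broth by that in plain broth. Try several concentrations, looking for one where the parent exceeds one and the mutant is indistinguishable from one.

Then compete the strains in broth at that concentration and without galactitol. Calculate CI as the final mutant-to-parent ratio over the initial ratio. The mutant's selection coefficient is ln(CI) divided by the number of generations, and should be near zero without galactitol.

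If every useful concentration inhibits the mutant, the coefficient combines sensitivity with lost nutrition, and you cannot enter it as food value alone.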